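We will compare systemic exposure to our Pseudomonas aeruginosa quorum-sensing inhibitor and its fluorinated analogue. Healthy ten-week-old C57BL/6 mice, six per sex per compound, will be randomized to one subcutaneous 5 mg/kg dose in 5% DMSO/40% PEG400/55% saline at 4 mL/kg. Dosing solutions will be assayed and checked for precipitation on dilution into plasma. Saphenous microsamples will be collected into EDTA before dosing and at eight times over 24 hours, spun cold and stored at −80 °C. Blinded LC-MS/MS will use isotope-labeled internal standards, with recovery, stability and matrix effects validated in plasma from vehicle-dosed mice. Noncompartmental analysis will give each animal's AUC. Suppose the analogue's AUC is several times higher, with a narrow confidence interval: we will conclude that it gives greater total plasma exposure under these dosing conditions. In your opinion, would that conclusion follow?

The claim concerns total plasma exposure after one dose, by one route, in one vehicle. The relevant risks are therefore those that could make measured AUCs differ severalfold when the true values do not.

Fluorination can change solubility, and a cosolvent formulation may precipitate under the skin even after passing a plasma dilution check. One compound could then be absorbed more slowly or less completely. However, that would be a real cause of different exposure under these conditions. It would undermine a claim about metabolic stability, but none is made. Similarly, tighter protein binding could raise total concentrations without raising free concentrations, which matters for efficacy against Pseudomonas but leaves the stated conclusion intact.

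Analytical bias would be more damaging. Some quorum-sensing inhibitors contain lactones or esters that hydrolyze in mouse plasma, so selective loss of the parent after collection could mimic an advantage for the analogue. Here, EDTA suppresses calcium-dependent lactonases, cold handling slows other esterases, and stability is validated directly. PEG400 can suppress ionization, but isotope-labeled standards and validation in plasma from vehicle-dosed mice address that. Assaying the dosing solutions guards against unequal doses, and the added mass of fluorine changes the molar dose far too little to explain the result.

Sampling could miss part of an early peak or a long tail, although eight sensibly spaced times are unlikely to create a severalfold artifact. If the analogue persists beyond 24 hours, truncation would tend to understate its advantage. Blood loss is also tolerable: nine samples of roughly 15 microliters amount to about a tenth of a small mouse's blood volume, and both groups bear the same burden.

None of these risks is likely to overturn the result described. The conclusion would follow with high confidence, because it is limited to the quantity measured and the conditions tested. The study can go ahead as planned, with the finding reported as greater total plasma exposure under these dosing conditions.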